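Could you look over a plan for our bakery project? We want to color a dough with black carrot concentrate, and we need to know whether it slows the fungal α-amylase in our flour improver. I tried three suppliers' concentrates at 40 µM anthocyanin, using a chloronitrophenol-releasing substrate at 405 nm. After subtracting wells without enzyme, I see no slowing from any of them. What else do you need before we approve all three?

I need rates measured by heat. Black carrot material, even when HPLC-purified, can exaggerate the apparent product signal enough to conceal inhibition, and wells without enzyme do not remove the error. Findings differ among laboratories and may not carry over to your fungal enzyme, so test it directly.

1. In an isothermal titration calorimeter, bring about 1 mM substrate (S0) to 37 °C. Prepare separate runs with no inhibitor, each concentrate at 100 µM anthocyanin, and a commercial inhibitor at 100 µM.
2. Add amylase in one injection, to about 5 nM, adjusting so that the slowest run finishes.
3. Follow baseline-corrected power P back to baseline. Integrate it for running heat Q and total heat Qtot, and confirm that totals are similar across runs.
4. Plot the rate, S0 × P/Qtot, against remaining substrate, S0 × (1 − Q/Qtot). Inhibition gives a weaker start and a later finish.
5. Repeat at your original 40 µM, since the higher dose alone could explain a difference.

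If only the calorimeter detects slowing at 40 µM, compare suppliers on those rates. If neither method does, accept the null at that dose.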